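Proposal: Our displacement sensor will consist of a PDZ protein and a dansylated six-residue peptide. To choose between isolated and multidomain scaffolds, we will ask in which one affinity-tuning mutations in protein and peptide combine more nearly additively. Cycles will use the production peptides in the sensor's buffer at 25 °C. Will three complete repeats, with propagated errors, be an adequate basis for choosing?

Review: Comparing constructs through one small tagged ligand usually limits the conclusion, because nonadditivity depends on every member of a complex. Couplings that seem to come from neighboring domains can be lost with a longer peptide of much the same affinity, and that could be true of these.

It would mislead only someone extending the result to another ligand, however. The peptides measured here are the ones that go into the sensor, so a coupling peculiar to them is exactly what you need to know. Proceed with three repeats, treat differences below about 0.2–0.3 kcal/mol as unconvincing, and choose the more additive scaffold.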